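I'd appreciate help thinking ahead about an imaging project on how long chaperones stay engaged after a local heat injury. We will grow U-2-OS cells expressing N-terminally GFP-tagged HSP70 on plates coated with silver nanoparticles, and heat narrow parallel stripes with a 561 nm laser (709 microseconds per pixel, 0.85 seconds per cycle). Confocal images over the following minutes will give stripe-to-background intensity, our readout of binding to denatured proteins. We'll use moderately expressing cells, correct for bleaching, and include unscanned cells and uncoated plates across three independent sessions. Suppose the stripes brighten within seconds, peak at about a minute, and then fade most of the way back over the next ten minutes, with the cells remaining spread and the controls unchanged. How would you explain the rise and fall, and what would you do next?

I'll start with what the ratio measures, which is the local amount of fluorescent GFP relative to its surroundings. Binding to damaged proteins would raise it, but so could the fusion protein being denatured or trapped at the hot spot.

What would I see if there were no chaperone binding at all? Unfolded GFP is dark, so severe heating should leave dim stripes. The HSP70 portion could aggregate while GFP stayed fluorescent, but that would mostly immobilise molecules already present and tend to leave a lasting deposit. To explain this result, passive trapping would have to keep collecting protein for about a minute, long after such tiny regions had cooled, and then largely reverse. That is possible, but much less likely than HSP70 doing its usual job. Uncoated plates make direct light effects unlikely, while bleach correction and the cells' preserved shape argue against fading from imaging or retraction.

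I also wonder whether the decay tells me how long each molecule stays bound. HSP70 cycles on and off its clients, so a stripe could last ten minutes while individual molecules exchange many times. The curve therefore measures how long the site keeps engaging chaperones.

My reading is that heat unfolds local proteins, HSP70 diffuses in and binds their exposed hydrophobic segments, and the signal falls as those sites are refolded, dispersed or cleared. The remainder probably marks more persistent damage. I would next measure time to peak, decay half-time and residual fraction across a few laser powers. I would compare free GFP and a substrate-binding mutant such as V438F, expecting little or much weaker recruitment, and then photobleach part of a stripe to measure exchange. Slower fading when the ATPase cycle is inhibited would tie the recovery to chaperone activity.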